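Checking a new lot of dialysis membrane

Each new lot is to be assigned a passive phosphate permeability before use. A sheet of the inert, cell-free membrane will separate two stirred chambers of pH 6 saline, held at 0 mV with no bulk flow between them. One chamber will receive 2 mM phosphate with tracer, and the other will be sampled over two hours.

1. Consider the barrier, since it determines the controls. Living mouse jejunum at 2 mM passes more phosphate inward than outward and needs a reversed-gradient check. This sheet has no cells, voltage or flow, so phosphate can only diffuse.

2. Fit receiver phosphate amount against time over the early linear period, while the gradient is nearly constant.

3. Divide the slope by exposed area and by 2 µmol/cm³, so that lots can be compared.

4. Record that value as passive permeability, using the one direction alone.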